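Deleting an antibiotic's first biosynthetic gene is supposed to reveal whether a soil bacterium needs that antibiotic to protect roots. I read that protection can persist misleadingly, probably because the remaining enzymes work on an intermediate borrowed from the environment.

Iron-feeding plates have a comparable weakness. With too little chelator, bacteria stripped of their transferrin receptor still grow on that iron-binding protein, probably by importing leaked iron. Each knockout seems to leave a side door open.

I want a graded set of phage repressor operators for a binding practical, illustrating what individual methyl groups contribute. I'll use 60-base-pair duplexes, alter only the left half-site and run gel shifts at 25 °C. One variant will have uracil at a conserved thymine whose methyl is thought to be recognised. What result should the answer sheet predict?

I too am removing a part and reading a total that another route might top up. My knockout is the methyl, my growth is binding, and my side door would be a rearranged complex. Students could see too little weakening and decide that the methyl does nothing.

I can't promise a weaker Kd, then. Uracil can leave affinity almost untouched at a recognised methyl, apparently by compensation, though how often is unknown. Before writing the sheet, I'll also measure C:G against 5-methyl-C:G and footprint the duplexes with DNase I, free and bound. If recognition is being masked, methylcytosine should rescue binding with a normal footprint, while uracil may give extra cleavage only with repressor present.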